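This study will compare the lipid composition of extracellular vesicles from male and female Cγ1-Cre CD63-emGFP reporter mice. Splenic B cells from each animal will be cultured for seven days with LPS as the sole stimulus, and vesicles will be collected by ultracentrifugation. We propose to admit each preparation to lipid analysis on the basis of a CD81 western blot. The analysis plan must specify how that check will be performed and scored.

The most important step is to confirm that the acceptance marker suits the stimulus. In seven-day cultures from this reporter line, a CD81 requirement is unsafe when cells receive IL-4 alone, because those pellets reliably show CD9 but not CD81 or CD63. Every culture in this study will receive LPS alone, for which either CD81 or CD9 serves. CD63 is much weaker with LPS alone, but our criterion does not involve it. The proposed CD81 check therefore stands, whatever the mechanism behind the differences between stimuli.

Preparations will be handled as follows:

1. Cells from all animals will be seeded at the same density, with the same LPS concentration and one lot of 10% exosome-depleted serum. Male and female cultures will be run together.
2. On day seven, the medium will be cleared of cells and debris. Vesicles will be pelleted at 118,000 × g for 70 minutes at 4 °C.
3. Each pellet will be resuspended and its protein measured. A portion will be reserved for the blot, and the remainder will be stored for lipid extraction.
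4. We will load 10 µg of protein per lane under non-reducing conditions, with both sexes represented on each gel, and probe for CD81 using the laboratory's ordinary blot controls.
5. A reader who does not know the sex of the donors will score each lane for a distinct band at the expected size.
6. If the controls or the transfer fail, the blot will be repeated. A preparation with no band on a technically sound blot will be excluded, and exclusions will be reported for each sex.

No change of marker or additional stimulation group is required. All preparations that pass the CD81 blot will proceed to lipid analysis.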